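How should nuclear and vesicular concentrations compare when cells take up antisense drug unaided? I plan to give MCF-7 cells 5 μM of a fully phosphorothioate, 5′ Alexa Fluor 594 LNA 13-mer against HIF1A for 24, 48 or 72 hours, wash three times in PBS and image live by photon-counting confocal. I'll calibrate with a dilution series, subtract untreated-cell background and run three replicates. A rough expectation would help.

Unaided phosphorothioate uptake is mainly endocytic, so the drug concentrates in small endosomes and lysosomes, while the fraction that escapes is diluted into a much larger volume. Expect bright perinuclear puncta and faint nuclei, with both signals probably rising or levelling off between 24 and 72 hours.

Could stray vesicle light inflate the nuclear reading? Untreated cells won't correct for it, but confocal sampling through the middle of the nucleus, away from its edge, should preserve this large contrast. Vesicles smaller than the focal volume will also read somewhat low.

As a rough estimate, expect tens to hundreds of nanomolar in nuclei and micromolar levels in vesicles, making vesicles ten to a hundred times more concentrated.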